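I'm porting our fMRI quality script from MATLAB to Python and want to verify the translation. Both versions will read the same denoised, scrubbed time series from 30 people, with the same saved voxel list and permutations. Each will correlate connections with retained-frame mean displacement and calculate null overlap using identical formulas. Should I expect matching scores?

**Best answer:** Different random number generators would be the usual worry, but your saved voxels and permutations remove that.

More interesting is that your score comes from trimmed data. Whenever the worst observations are dropped, a summary of the rest can flatter the sample. With scrubbing, mean displacement can pass while connectivity still depends on how many frames people lost. That may be true of your 30.

To spoil your comparison, though, the loss would have to differ between the programs. They read the same files, so any bias enters both equally, and you are asking only whether they agree.

Expect a match to within rounding error. Run both as planned, compare the correlations and overlap, and treat any larger discrepancy as an implementation difference.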